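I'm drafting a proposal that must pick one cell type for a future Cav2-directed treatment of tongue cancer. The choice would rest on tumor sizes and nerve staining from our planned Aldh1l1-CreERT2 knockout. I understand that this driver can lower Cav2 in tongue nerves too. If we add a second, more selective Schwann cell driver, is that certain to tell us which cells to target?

No. It is a good first thing to try, but it may not single out one population. The nerve decrease probably comes from Schwann cell recombination, yet smaller tumors or sparser nerves could contribute, so staining alone cannot choose your target. Give each driver its own Cre-negative floxed littermates with matched tamoxifen, and treat nerves in the Aldh1l1 knockouts as affected. Reproducing a tumor effect with the second driver would support a Schwann cell role without excluding other cells. Name Aldh1l1-expressing cells collectively in the proposal, and make choosing the target an aim.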